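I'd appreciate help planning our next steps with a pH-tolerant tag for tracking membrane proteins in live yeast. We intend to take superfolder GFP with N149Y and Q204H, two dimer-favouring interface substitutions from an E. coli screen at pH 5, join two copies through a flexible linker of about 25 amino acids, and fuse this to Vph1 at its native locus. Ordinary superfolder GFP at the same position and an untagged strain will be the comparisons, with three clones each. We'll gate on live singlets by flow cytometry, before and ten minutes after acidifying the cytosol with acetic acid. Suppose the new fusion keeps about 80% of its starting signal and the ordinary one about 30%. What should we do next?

Let's follow the tag through the experiment. On Vph1's C-terminus, it sits at the vacuolar membrane facing the cytosol, so it starts near neutral pH. We add acetic acid, the uncharged form enters the cell, and within minutes protons reach the chromophore and dim it. Ten minutes is too short for much new GFP to mature, so we are mostly watching the same molecules throughout.

Is the cell still acidic when it reaches the laser? It is pumping protons out through Pma1, and a wash into fresh medium would let it recover quickly. But ordinary GFP at the same site has fallen to 30%, so with matched handling the challenge is clearly present at measurement. The brief contact with sheath fluid is too short to undo it.

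Could the new tag give its cell a different experience? Each GFP has a partner tethered beside it, which favours pairing within the molecule over cross-linking neighbouring pumps. Some interference with the V-ATPase is possible, but explaining 80% against 30% would require a substantially less acidic cytosol, and a damaged pump should, if anything, make acid harder to handle. Having two fluorophores doesn't explain it either, since each strain is compared with its own starting signal.

So we can take this as good evidence that the tag tolerates acid better in live yeast, and move on to tracking. We should image it before and during acidification, looking for a clean vacuolar rim without puncta or abnormal vacuole clumping, and check Vph1 function by growth at pH 7.5 with added calcium. Then we can titrate fluorescence in permeabilized cells from about pH 4 to 7.5 to define its working range, and try it on the membrane proteins we want to follow.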